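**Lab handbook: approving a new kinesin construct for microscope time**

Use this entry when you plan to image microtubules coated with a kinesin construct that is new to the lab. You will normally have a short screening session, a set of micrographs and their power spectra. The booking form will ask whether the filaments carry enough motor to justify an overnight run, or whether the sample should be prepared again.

1. **Never fail a sample on its 80 Å line alone.** Disorder also weakens it. Kinesin-1 N255K has a faint line but appears about as decorated as wild type. That is an impression from images of one mutant, so test each construct.
2. **Image wild-type and bare controls under matching conditions.** They show what good coverage and no coverage look like.
3. **Exclude disrupted microtubules, align segments and sum equal numbers per specimen.** Equal counts keep the comparison fair.
4. **Compare density outside the wall.** This is the deciding check, because it can reveal motor that the line understates, although mobile heads fade here too.
5. **Run co-sedimentation in the sample's buffer and nucleotide.** Motor that pellets with microtubules, and stays soluble without them, binds in solution. Grid coverage can still differ because evaporation concentrates the buffer.
6. **Act on the sums.** With low density and confirmed binding, rework grid preparation. With density near wild type and a weak line, book the run, investigate disorder and expect limited resolution.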